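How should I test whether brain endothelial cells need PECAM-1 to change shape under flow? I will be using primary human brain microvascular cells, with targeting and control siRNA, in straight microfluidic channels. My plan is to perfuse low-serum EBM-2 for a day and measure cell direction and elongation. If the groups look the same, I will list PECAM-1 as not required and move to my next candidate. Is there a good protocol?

The natural first attempt is the one you describe, a single run in a familiar medium. It can miss a real requirement. In HUVECs, silencing VEGFR2 has no effect on alignment or elongation in EBM-2, but suppresses both in M199, with serum matched and growth supplements left out. Nobody knows which ingredient matters. This hasn't been established for PECAM-1 or for brain endothelium, so find out directly before crossing anything off.

These settings come from HUVECs. Check that your control cells tolerate them and actually respond, since a knockdown can't suppress a response that isn't there.

1. Take control and PECAM-1 siRNA cells from a single donor. Seed at 100,000 cells/cm² on fibronectin and grow for 48 hours in EGM-2.
2. With four hours to go before perfusion, switch some channels of each group to EBM-2 and the others to M199. Both should contain 2% fetal bovine serum and 1% penicillin/streptomycin. This is the important addition to your plan.
3. Perfuse everything for 24 hours at 15 dyn/cm².
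4. Make sure that the knockdown held and the layer stayed whole in each medium. Tie-2 siRNA is a positive control in both media for HUVECs, with slight cell loss in low-serum M199, but you would need to verify it in your cells.
5. Outline cells by VE-cadherin and fit ellipses to get direction and elongation. More than 500 cells, spread over at least five fields per channel, is workable.
6. Test whether the knockdown-versus-control difference changes between media. Finding significance in one and not the other is not that test.

Should the media give different effects, report that dependence and keep studying PECAM-1 in the one that reveals it. Should they agree, either will do. Move to your next candidate if both are negative with responsive controls, recording "no effect of knockdown in these media at this shear", since residual protein may still be active.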